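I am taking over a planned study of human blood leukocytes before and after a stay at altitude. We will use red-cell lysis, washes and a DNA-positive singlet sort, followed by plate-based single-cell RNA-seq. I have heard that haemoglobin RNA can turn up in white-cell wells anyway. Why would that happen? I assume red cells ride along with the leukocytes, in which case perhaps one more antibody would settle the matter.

The effect is better known than its cause. In mouse blood, globin transcripts can outlast repeated lysis, washing and sorting, and appear in a large minority of acceptable wells. My passenger idea is one possibility, since a red cell has no nucleus to add to the DNA signal. RNA spilled during lysis is another, and an antibody gate would not remove that. Measuring is cheap and useful either way, so I will do it for our human samples.

For each well I will compute the mean of log(normalised counts per million + 1) for HBA1, HBA2 and HBB. Beside it I want the raw globin count and its fraction of the library, to distinguish traces from real burdens. I will plot all three by donor, plate and visit. If globin takes many more reads after altitude, other genes could seem to fall.

Every plate will have wells that receive no cell. Comparable globin there would send me to background correction and cleaner handling. Clean blanks would not prove my idea, because free RNA can travel in the droplet with a sorted cell. If heavy globin is restricted to some occupied wells, I will try excluding CD235a-positive events next time, the human counterpart of a mouse Ter119 gate, and see whether it helps at all.

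Trace amounts, or just a few affected wells, will mean standard quality control. With frequent, heavy globin, discarding positives would waste too many cells, so I will keep those that are plainly leukocytes and have enough other reads. I will split the scores at any dips in their histogram, without treating the groups as red-cell numbers, or otherwise use the score as it is.

The gain from adjusting is still unknown, so I will compare visits with and without that covariate. I will carry forward the altitude effects that appear in both fits and also in wells with no globin.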